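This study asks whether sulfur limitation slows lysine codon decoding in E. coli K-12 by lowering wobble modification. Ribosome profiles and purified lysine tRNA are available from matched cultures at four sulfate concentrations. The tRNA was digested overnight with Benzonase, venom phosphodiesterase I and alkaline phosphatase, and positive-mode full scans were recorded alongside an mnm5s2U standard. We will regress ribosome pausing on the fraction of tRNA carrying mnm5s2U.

Occupancy is usually calculated from the free nucleoside alone, which can understate it and distort the regression. Extensive digestion can release some mnm5s2U as an unidentified species 154 Da heavier, even when little dinucleotide survives and spikes recover well. We will therefore search entire runs at m/z 304.096, about 458.1 and 610.121 (the dinucleotide), confirm the peaks, and sum each area divided by its own response factor. Because evidence for the heavier species is qualitative, we will apply no fixed correction. If substantial forms remain uncalibrated, occupancies become lower bounds and the regression awaits a validated digestion.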